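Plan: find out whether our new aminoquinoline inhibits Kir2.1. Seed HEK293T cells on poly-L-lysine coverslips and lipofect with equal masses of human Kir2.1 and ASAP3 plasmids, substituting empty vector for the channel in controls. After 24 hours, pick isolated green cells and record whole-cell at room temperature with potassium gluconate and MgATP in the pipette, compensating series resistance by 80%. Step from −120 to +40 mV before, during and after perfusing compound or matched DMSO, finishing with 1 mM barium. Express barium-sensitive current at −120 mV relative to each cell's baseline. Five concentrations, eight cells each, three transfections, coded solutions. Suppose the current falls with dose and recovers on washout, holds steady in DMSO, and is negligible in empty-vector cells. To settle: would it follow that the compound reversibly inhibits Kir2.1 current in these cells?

What else could make the current at −120 mV shrink and then return? The recording contains Kir2.1 current, endogenous currents and seal leak. Subtracting the trace in 1 mM barium removes stable leak, and negligible barium-sensitive current in empty-vector cells ties the remainder to the introduced channel. Kir2.1 can run down as PIP2 is depleted during dialysis, but MgATP helps sustain that lipid, and rundown would not explain both steady DMSO recordings and recovery on washout.

I pause over ASAP3, because it is a voltage sensor being used as a transfection marker. It is brighter at negative potentials, so choosing green cells could favour those that Kir2.1 has hyperpolarized. That affects which cells are sampled, but each is compared with its own baseline. ASAP3 has no conventional conducting pore, and its brief sensing currents should not survive barium subtraction. Any fluorescence from the aminoquinoline is similarly harmless, since the readout is electrical.

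Large currents could lose some command voltage across the pipette. As a rough example, 5 megohms compensated by 80% leaves an error of 5 mV at 5 nA. That error shrinks as the current falls, so it would tend to understate inhibition. The compound may also cross the membrane, collect in acidic compartments and emerge slowly, but that would chiefly delay washout, and recovery is stipulated. It might block from the cytoplasmic side and be weaker at negative voltages, or interfere with PIP2 without occupying the pore. Those possibilities affect potency and mechanism, neither of which the proposed conclusion specifies. General membrane damage would be unlikely to produce an orderly, reversible decrease, since it usually increases leak.

I would go ahead as planned and, given those results, conclude that the compound reversibly inhibits Kir2.1 current in these cells under these recording conditions. I am quite confident that the risk of an artefact is low, because none of the alternatives explains the dose dependence, recovery and controls together.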